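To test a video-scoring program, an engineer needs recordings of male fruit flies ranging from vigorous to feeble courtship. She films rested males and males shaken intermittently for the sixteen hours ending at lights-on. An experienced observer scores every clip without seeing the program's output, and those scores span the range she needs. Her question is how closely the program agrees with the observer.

Each clip contains some true fraction of time spent courting, C. The fly's history determines C, and each scorer adds an error. Thus the program reports P = C + p, and the human reports H = C + h.

History matters when the aim is to explain C. A twelve-hour night of shaking may barely lower it. Blaming a sixteen-hour deficit on sleep loss requires a comparison with the same amount of shaking compressed into fewer hours and finishing simultaneously.

The engineer, however, compares two readings of the same clip:

P − H = p − h.

C drops out, whether it was lowered by sleepiness or by mechanical stress. She needs no additional shaking group.

She can proceed with a standard agreement analysis. The mean of P − H estimates bias relative to the observer. If the differences are roughly normal with steady spread, that mean plus or minus 1.96 standard deviations gives the limits of agreement. Plotting each difference against (P + H)/2 shows whether agreement worsens for feeble courtship.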